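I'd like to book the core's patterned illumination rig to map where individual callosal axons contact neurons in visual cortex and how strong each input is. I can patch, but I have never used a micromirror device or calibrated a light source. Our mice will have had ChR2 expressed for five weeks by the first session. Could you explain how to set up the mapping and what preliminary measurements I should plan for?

I'd use subcellular ChR2-assisted circuit mapping (sCRACM), flashing a grid of spots over a patched neuron with spikes blocked so that only illuminated terminals release. Five weeks of expression is suitable. This maps the combined callosal input at a resolution of tens of microns, so isolating individual axons takes an extra step.

1. Book a first session with core staff for calibration. The micromirror device acts as a projector, so align its patterns to the camera using a thin fluorescent slide, and check spot size and leakage with all mirrors off.
2. Measure power under the objective with a meter set to 470 nm. Divide by illuminated area to get mW/mm², and repeat at several settings and field positions, since the edges are often dimmer.
3. Check pilot slices for labelled axons near the V1/V2 border, where callosal input is densest, and confirm full-field responses without drugs.
4. Add 1 µM TTX and 100 µM 4-AP, which restores light-driven release. Hold cells at -70 mV, with dye and biocytin in the pipette.
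5. Start with 50 µm squares and 1 to 2 ms flashes, increasing from about 1 mW/mm² until the best sites give repeatable, unsaturated currents of roughly 20 to 100 pA. Small spots may need much more light.
6. Map three to five times, about a second between flashes, avoiding consecutive neighbours. Overlay mean charge on the dendrites, remembering that distal inputs are attenuated.

For single-axon strength, omit both drugs and shrink the spot over an isolated axon. Raise the power stepwise at each site and measure at the lowest setting where success amplitude and failure rate have plateaued and timing is tight. Brief, near-threshold flashes on a terminal can give late, jittery, miniature-sized responses that underestimate strength. This may not hold for callosal axons, so check in your pilot whether successes grow before levelling off. Rely on the small spot for isolation, confirming that responses vanish about one spot diameter off the axon. This works best with sparse labelling, so dense expression may call for another cohort with diluted Cre virus plus Cre-dependent ChR2. Locating individual contacts requires two-photon spine calcium imaging or anatomical confirmation.

Record a layer 2/3 reference neuron in each slice, because normalising to it removes much of the variation in expression between mice.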